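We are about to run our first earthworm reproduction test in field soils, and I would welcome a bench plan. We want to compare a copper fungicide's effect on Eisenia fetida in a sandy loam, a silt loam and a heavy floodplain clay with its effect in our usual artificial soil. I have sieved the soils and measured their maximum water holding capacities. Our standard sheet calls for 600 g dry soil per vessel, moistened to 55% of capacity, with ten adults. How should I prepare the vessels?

The most important change is to give all four soils the same suction. Your 55% suits artificial soil, but a fine soil can be around −1,600 hPa even at 60%. Worms may stop making cocoons in soil that dry, whatever the copper dose. Work in pF, the base-ten logarithm of suction in hPa.

1. Pack three samples of each soil as you will pack the vessels, and determine dry bulk density.

2. Saturate them, then use a suction table and pressure plate to measure equilibrium water content at several points from pF 0 to at least 2.5.

3. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. Here θ is volumetric content, h is suction, θr and θs are residual and saturated contents, and α and n describe shape. If the clay is aggregated and fits poorly, use a weighted sum of two curves.

4. Adopt the pF of your artificial soil at 55% for every soil. Expect about 1.6, or −40 hPa.

5. Convert each θ there to w = θ × water density/dry bulk density. Each vessel needs 600 g × (w − existing gravimetric content), including dosing solution. Expect 65–80% of capacity in the field soils, and document it without cutting back. If you cannot get curves, start near 70%, or 75% for fine soils, and adjust by tensiometer.

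6. Mix the fungicide into barely moist soil, then add the remaining water to individual vessels. Stirring wet soil compacts it.

7. After two days, check water content and ideally suction in worm-free vessels. Maintain water content within 10% of its target value.

Compare control reproduction first, since pF 1.6 is a workable setting supported by few soils. Toxicity may still differ severalfold, probably through pH and organic carbon.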